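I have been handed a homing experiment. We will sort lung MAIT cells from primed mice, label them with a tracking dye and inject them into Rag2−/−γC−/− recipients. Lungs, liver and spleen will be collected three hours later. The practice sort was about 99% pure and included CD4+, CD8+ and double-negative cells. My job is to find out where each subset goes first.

Most people would sort carefully, inject the cells and count what arrives. Before settling on that, I should ask whether these empty hosts call for anything more.

They would if the graft stayed for weeks. A trace of conventional T cells can then grow into a sizeable minority, and I would give a brief, early course of anti-CD4 plus anti-CD8. Wanting all three MAIT subsets would not deter me, since their eventual proportions are largely preserved in the expanded graft.

But my harvest is at three hours. Contaminants have no time to outgrow anything, so sorting is enough. Nor could I assume that antibodies spare MAIT subsets so soon after dosing. I will do the ordinary transfer.

1. I will sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and rerun an aliquot to confirm purity.
2. After labelling, I will count viable cells and record the subset split, because these provide my denominators.
3. I will inject equal numbers intravenously, staggering the mice so that each gets the same interval. One uninjected host will define background.
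4. Just before harvest, I will give fluorescent anti-CD45 intravenously to distinguish cells exposed to blood from those that have entered tissue.
5. I will process each organ consistently across mice, stain for MAIT markers, CD4 and CD8, and add counting beads.
6. For each subset and organ, I will divide the number of dye-positive MAIT cells recovered by the number of that subset injected.

I will compare subsets mainly within each organ, since extraction efficiency differs between tissues.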